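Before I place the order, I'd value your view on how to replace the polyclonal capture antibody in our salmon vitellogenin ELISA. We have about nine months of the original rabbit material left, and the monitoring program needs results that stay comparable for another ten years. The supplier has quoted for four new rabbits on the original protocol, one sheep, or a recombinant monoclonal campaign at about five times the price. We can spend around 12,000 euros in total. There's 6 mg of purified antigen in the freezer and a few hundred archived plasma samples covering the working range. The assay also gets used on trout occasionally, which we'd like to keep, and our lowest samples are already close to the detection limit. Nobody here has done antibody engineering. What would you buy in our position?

I'd buy the sheep. It should yield enough for ten years from one pool, and a polyclonal is likelier to preserve your sensitivity and trout cross-reactivity. A monoclonal could lose both.

- Immunize now, with about 200 µg to prime and 100 µg for each of three or four monthly boosts. Reserve aliquoted antigen at −80 °C for standards.
- Test bleeds as capture antibody, checking your secondary doesn't bind sheep IgG. Pool the best, purify as before, and split aliquots between two freezers.
- Save enough rabbit antibody to compare old and new on about 100 archived samples, including low ones and trout.

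One sheep can respond poorly, so add a second if affordable. If bleeds disappoint at three months, order the rabbits, which are also better if your secondary is anti-sheep or anti-goat.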